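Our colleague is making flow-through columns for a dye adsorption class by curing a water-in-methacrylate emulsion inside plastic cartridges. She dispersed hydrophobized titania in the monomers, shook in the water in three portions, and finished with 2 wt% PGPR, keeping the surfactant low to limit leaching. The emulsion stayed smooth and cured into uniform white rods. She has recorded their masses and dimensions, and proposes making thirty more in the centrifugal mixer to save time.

The rods need one more check before she scales up, because a stable emulsion can cure with every pore closed. Her PGPR arrived when the droplets already had particle shells, and at that dose too little may have penetrated to open windows. She should snap a rod and examine it by electron microscopy.

Moving the PGPR to the beginning is a poor remedy, as it can stop the particles from stabilizing the emulsion. She should instead dilute it with an equal mass of reserved monomer, add it between the second and third water portions, and shake until uniform. The titania should then be mostly anchored, while the incoming water offers the surfactant new surface.

She should also keep shaking. The centrifugal mixer is useful for dispersing powder, but it may not emulsify this mixture.

The advice comes from a different resin and mineral, and findings elsewhere disagree. She should make small batches with early, intermediate and final addition, all at 2 wt%, and compare their windows and flow before choosing.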